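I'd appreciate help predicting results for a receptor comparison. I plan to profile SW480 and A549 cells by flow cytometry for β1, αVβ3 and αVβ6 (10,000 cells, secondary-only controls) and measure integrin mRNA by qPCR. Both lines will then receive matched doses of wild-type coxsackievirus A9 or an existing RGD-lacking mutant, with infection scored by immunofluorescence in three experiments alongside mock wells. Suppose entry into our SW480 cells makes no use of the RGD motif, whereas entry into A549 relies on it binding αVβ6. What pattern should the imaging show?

Let's draw four boxes, two cell lines by two viruses, and ask what else our materials could do to each. We start with trypsin, which we probably use to lift the cells. It can also clip the exposed VP1 tail that carries this virus's RGD motif, effectively making wild type behave like the mutant. That would require active protease to reach most of the virions, though. With cells washed and replated in serum-containing medium, carryover should be negligible. Detachment could also trim integrins before flow cytometry, but that would affect the profile, and the attached cells we infect will have had time to recover.

Next we have the serum and the coated plastic beneath the cells. Vitronectin and fibronectin carry their own RGD motifs and can occupy integrins, while EDTA or cation-free buffer would weaken integrin binding. To erase our contrast, these would have to block nearly all usable αVβ6 on A549. Ordinary medium supplies calcium and magnesium, and a multivalent capsid competes well for this receptor, so that is unlikely.

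Finally, we have the stocks and the stain. If we matched doses by titration on A549, we would add extra mutant and hide its defect, so matching should mean particles or infectivity on cells permissive to both. An antibody directed only at the RGD tail would miss the mutant, but a usual capsid antibody sees both, and mutant staining in SW480 confirms that for us.

So we expect SW480 to show similar fractions of antigen-positive cells with wild type and mutant. In A549, wild type should give clear infection, while the mutant gives far fewer positive cells, possibly close to the mock background. The informative comparison is mutant against wild type within each line, since overall susceptibility may differ. Finding αVβ6 on SW480 by flow or qPCR would not change that prediction, because expressing a receptor doesn't mean the virus needs it.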